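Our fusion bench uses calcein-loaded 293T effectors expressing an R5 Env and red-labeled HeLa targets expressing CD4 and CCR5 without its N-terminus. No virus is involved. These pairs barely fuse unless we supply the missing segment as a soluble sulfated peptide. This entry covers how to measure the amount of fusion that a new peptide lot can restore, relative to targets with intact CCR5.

1. Find each receptor's warmest fusion-free temperature, including peptide with the truncated one. Expect about 27°C for truncated and 18°C for intact CCR5. Keep these separate, because the truncated receptor engages poorly at 18°C.
2. **Add 200 μM peptide as you mix the cells, then hold for two hours at the arrest temperature.** Engaging truncated CCR5 appears to take hours and to need bound peptide, so late addition wastes the hold. Starting at 37°C can underestimate rescue severalfold, probably because Env inactivates first.
3. Leave the peptide in, warm to 37°C for two hours to allow fusion, and image.
4. Calculate F = fused/(fused + unfused targets touching effectors). Percent rescue is 100 × [F(truncated with peptide) − F(truncated alone)]/F(intact).
5. Verify arrest with saturating gp41 inhibitor added just before warming. Dye should not mix.
6. Include late-peptide and direct-coculture wells, because the timing evidence is narrow. Extend the hold until rescue plateaus.
7. Match or report coreceptor density, which affects assembly. Record the result as capacity under favorable conditions.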